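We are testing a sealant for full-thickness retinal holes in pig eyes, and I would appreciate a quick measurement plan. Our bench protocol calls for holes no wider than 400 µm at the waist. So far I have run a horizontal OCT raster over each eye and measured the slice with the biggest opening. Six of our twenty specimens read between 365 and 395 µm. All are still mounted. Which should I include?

Rescan before including any, starting with those six. Center about 24 radial sections on each hole, select the widest meridian at 1:1 scale, and measure its narrowest gap parallel to the pigment epithelium. Apply your limit to that value.

An oval hole's long axis usually misses the horizontal, so your borderline specimens may well exceed 400 µm. In human macular holes, standard rasters fall short by roughly 50 µm, but that estimate is thinly supported and may not hold in pigs. Average your own radial-minus-horizontal differences before correcting any older readings.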